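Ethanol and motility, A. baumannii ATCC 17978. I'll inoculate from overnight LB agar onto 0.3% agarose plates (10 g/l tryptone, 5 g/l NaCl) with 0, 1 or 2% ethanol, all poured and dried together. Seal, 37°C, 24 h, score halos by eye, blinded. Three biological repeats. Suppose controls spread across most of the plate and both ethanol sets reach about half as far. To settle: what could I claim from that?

A halo at 24 hours reflects both multiplication and movement, so the first question is whether ethanol could halve the spread simply by slowing growth. That would take a substantial defect, very roughly a halving of growth rate or many extra hours of lag. A. baumannii tolerates low concentrations of ethanol well and can use it as a carbon source, so such a defect at 1% in tryptone is unlikely. Some slowing at 2% is plausible, but if toxicity were driving the result, the 2% halos should be clearly smaller than the 1% halos. Similar reductions at both doses fit better with an effect on spreading that has already levelled off at 1%. A growth curve in the same medium would document this, although the reading is unlikely to hinge on it.

The second question is whether the plates differ in some unintended way. Movement on 0.3% agarose is sensitive to surface moisture, and ethanol is volatile. Pouring and drying the plates together and then sealing them leaves little room for a moisture difference that consistently halves the spread. Some ethanol will be lost during pouring and drying, making the stated concentrations nominal, but that would tend to weaken the effect. Scoring by eye is adequate for a difference this large, although controls nearing the plate edge make its exact size approximate.

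The result would support the claim that adding 1–2% ethanol reduces surface-associated motility of ATCC 17978 under these conditions, to roughly half the control distance at 24 hours. It would not show a graded dose response or identify a mechanism, such as altered pili, signalling or surface wetting. The behaviour should be described as surface-associated motility, since this organism has no flagella for swimming or true swarming.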